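One neuron fires, and a moment later another is reliably silent. An information score used to find excitatory synapses can rank this pair highly even with no connection between them, because it rewards predictability of any sort.

A visual attention test has a related flaw. It measures the time people save by learning where a distraction usually appears. Those who lose most time to distraction have most to save, so their distractibility is credited as learning. Either score can be lifted by a trait that nobody meant to measure.

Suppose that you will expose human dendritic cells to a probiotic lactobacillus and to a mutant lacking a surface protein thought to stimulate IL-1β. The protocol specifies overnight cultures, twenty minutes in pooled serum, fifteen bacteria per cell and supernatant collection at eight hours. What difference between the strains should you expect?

Cytokine is the score, stimulation per bacterium is the target, and ease of ingestion corresponds to opposed firing or distractibility. Even if the protein is active, the mutant may show no deficit, should greater uptake compensate. Poorer uptake could instead exaggerate its deficit. This is an extrapolation from macrophages, and needs checking in dendritic cells.

Do not treat identical inocula as identical intracellular doses.

1. Measure IL-1β for both strains with and without serum opsonization, which can alter uptake and may itself suppress release.
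2. In parallel wells, allow 30 minutes of uptake, kill external bacteria with antibiotics for an hour, wash, lyse and plate.
3. Repeat each condition with cytochalasin D, verifying that entry is blocked, since release may not depend on it.
4. Attribute a result to unequal uptake only if the block lowers release, or if matching intracellular loads changes the comparison.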